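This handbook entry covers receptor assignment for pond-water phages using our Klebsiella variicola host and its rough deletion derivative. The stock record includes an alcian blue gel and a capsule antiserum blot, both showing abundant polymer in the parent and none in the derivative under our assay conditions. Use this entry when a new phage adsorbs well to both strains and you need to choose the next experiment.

Rough cells can retain large polysaccharide and bind phage, so mutants judged by appearance need a gel and early and late comparisons with other capsule mutants. Our derivative has directly tested negative, so proceed normally.

1. Check that your culture conditions match the record, because reports of retention vary between laboratories.
2. Titre free phage at matched cell densities beside cell-free controls, sampling before progeny can inflate counts.
3. Report the binding as capsule-independent, since no capsule is detectable.
4. Delete and complement candidate receptor genes in the derivative to identify what binds.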